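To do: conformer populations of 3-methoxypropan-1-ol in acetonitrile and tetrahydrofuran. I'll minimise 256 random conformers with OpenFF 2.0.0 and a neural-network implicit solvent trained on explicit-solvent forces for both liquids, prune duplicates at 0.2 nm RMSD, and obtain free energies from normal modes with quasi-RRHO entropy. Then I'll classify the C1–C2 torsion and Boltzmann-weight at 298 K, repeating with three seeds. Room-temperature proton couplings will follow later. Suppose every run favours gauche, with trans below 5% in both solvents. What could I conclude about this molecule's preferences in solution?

The obvious reading is that the molecule strongly prefers gauche in both solvents, plausibly because folding allows an intramolecular hydrogen bond from the hydroxyl group to the ether oxygen. Agreement among three seeds would seem to support that.

The solvent model might distort the balance, since both liquids accept hydrogen bonds and compete with the internal one. However, it was trained on explicit-solvent forces for these liquids, so it should capture much of that competition. Errors of a few kJ/mol remain possible, and the couplings can test for them once the ensemble is sound.

The pruning threshold is what undoes the result. A cutoff of 0.2 nm is 2 Å, and this molecule has only six heavy atoms. After alignment, its gauche and trans rotamers differ by roughly 0.5–1 Å in heavy-atom RMSD, and even including hydrogens will leave most pairs below 2 Å. Nearly all the distinct conformers will be discarded as duplicates, leaving one or very few. If the lowest-energy structure is kept first, probably a hydrogen-bonded gauche form, it will take essentially all the Boltzmann weight. The many open conformers, which could together hold a substantial population, will never be counted. Every seed will suffer the same collapse, so their agreement offers no reassurance.

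I therefore could not conclude that trans is below 5% in either solvent. At most, I would have identified a low-energy gauche minimum in this model. I'll count the survivors, then repeat the pruning using torsion angles, including the hydroxyl torsion, or a cutoff of roughly 0.01–0.02 nm that includes the hydroxyl hydrogen. I'll count mirror-image pairs consistently, confirm that trans minima survive and check that the populations are stable as the cutoff tightens. Gauche may still dominate, but only the recalculated populations will be worth comparing with the proton couplings.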